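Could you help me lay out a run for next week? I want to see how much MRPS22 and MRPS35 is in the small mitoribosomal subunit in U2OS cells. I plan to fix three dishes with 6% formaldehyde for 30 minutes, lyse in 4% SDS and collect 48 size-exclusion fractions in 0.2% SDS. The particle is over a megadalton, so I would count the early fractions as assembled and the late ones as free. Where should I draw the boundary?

No boundary will work with that preparation. In U2OS cells fixed and extracted as you describe, 28S proteins appear only as monomers, even though many other complexes hold. You would score both proteins as free whatever their state in the cell. The subunit resolves well under native conditions, so I would proceed as follows.

1. Leave all three dishes unfixed and extract them cold in native buffer, without SDS. This is the essential change.
2. Equilibrate and calibrate the size-exclusion column in native buffer.
3. Collect your 48 fractions across the whole separation and analyze them by mass spectrometry.
4. Locate the particle by the peak that many 28S proteins share, and set your boundaries around it.
5. For each of your two proteins, divide the signal in that peak by its total across the run. This gives the share of the extracted protein in the 28S peak.

Good tubulin and GAPDH blots would not justify keeping the original plan, since they pass even when 28S proteins run singly. Book next week's run as a native separation.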